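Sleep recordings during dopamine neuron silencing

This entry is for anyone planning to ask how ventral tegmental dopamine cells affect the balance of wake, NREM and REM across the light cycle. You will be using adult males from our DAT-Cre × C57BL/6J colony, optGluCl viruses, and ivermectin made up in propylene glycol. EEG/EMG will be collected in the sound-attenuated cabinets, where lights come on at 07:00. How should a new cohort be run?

1. Dose at 5 mg/kg i.p., and give the same dose to a β-only group. At 10 mg/kg, ivermectin adds wakefulness and reduces NREM and REM sleep with no functional channel present, which a vehicle comparison would mistake for silencing. The lower dose still works in mice with both subunits.

2. Screen the β-only animals first, starting acquisition 24 hours before dosing to obtain a baseline. Their sleep should show no detectable change over the next 48 hours.

3. Run vehicle and then ivermectin in both groups, always at 07:00 and in equal volumes. This keeps handling and circadian phase comparable.

4. Leave every cabinet recording for four days. Silencing reduces dark-phase waking on days two to four, and the controls must cover that period.

5. Review control shifts and their confidence intervals. A parallel shift can mimic silencing, an opposing one can mask it, and an interval wide enough to include your effect does not clear the drug.

6. Subtract the β-only ivermectin-minus-vehicle change from the two-subunit change to isolate the neurons' contribution. Report that value with the group × treatment interaction test.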